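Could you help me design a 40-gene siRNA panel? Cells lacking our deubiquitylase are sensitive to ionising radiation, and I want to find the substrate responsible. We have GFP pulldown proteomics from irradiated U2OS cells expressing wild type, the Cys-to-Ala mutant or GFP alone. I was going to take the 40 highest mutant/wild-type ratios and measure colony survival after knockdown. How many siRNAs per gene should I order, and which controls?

Rebuild the gene list before ordering, because the screen cannot find a substrate you left out. A Cys-to-Ala bait can lose substrates that wild type binds, probably because free ubiquitin fills its active site. Your ranking would put those last.

1. Compare each bait separately with GFP, using twofold enrichment and a 5% false discovery rate, and pool the hits.
2. Annotate them with bait-normalised log2(mutant/wild type). Retain reproducible wild-type-only proteins despite their missing values.
3. Blot the pulldowns for ubiquitin. If the mutant alone has strong 8–17 kDa bands, give wild-type-only binders first claim on the panel. A high smear supports giving more places to mutant-enriched hits. This check matters because the evidence for substrate loss is qualitative and comes from one enzyme.
4. Order three independent siRNAs per gene, a non-targeting control and a known radiosensitising control such as LIG4. Screen parental and knockout cells.
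5. Follow up with endogenous immunoprecipitation and in vitro deubiquitylation, since altered survival does not establish that a protein is a substrate.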